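An empty nanodisk is just a patch of lipid belted by protein, yet it can increase the numbers of cultured mouse blood progenitors. Nobody knows why. When disks loaded with a signaling protein are judged against buffer, the cargo collects credit for the carrier's work.

Estradiol, used to turn on plant transgenes, is similarly active in its own right. It can reduce stress markers in Arabidopsis that has no inducible construct, making a transgene seem to relieve stress. In each case, an untreated baseline cannot tell which part of an addition acted.

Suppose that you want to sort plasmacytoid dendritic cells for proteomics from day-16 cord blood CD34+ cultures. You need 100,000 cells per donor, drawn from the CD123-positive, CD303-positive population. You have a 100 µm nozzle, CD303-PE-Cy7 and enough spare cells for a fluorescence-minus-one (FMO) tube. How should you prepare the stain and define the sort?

An FMO is another untreated baseline, so it lets a reagent's supporting parts masquerade as its working part. The binding site is your cargo, while the Fc region and dye travel with it. Cells that retain those would contaminate the proteome. CD123-intermediate cells can stain this way, probably through CD64, even after a conventional Fc block. Here you can compete the unwanted binding away.

1. Compare your usual block with human IgG plus TruStain FcX, which can nearly eliminate the false signal.
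2. Because PE-Cy7 is a cyanine tandem, also test IgG plus a monocyte blocker.
3. Start with 2.5 µL per blocker in 50 µL, titrating IgG. Allow 15 minutes at room temperature and stain without washing.
4. Choose the condition that dims intermediate cells most while sparing CD123-high cells, and sort CD123-high cells that keep CD303.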